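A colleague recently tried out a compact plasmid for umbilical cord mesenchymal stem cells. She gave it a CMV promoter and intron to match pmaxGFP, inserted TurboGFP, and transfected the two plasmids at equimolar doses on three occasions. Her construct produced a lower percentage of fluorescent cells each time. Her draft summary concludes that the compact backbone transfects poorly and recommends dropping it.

The matched promoters and repeats are sound, but the conclusion is premature because the reporter changed along with the backbone. TurboGFP, a nonaggregating relative of the kit's protein, tends to give less signal per cell. Fewer cells then clear autofluorescence, so an equally good backbone can lose this comparison.

She should clone her TurboGFP, with its start context, into the kit backbone as the sole reporter. She can then rerun her plasmid (A), this clone (B), and pmaxGFP (C) at equimolar doses on separate days, gating on a nonfluorescent plasmid control. Same-day ratios of percent positive and intensity will separate the vector effect, A/B, from the reporter effect, B/C. The latter needs measuring because the existing evidence is sparse.

If A/B is near one and B/C is below one, her backbone is fine and the insert explains the shortfall. Only a low A/B would count against her vector. Even then, she should check for overlap with the negative peak and measure nuclear plasmid by qPCR before attributing it to delivery.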